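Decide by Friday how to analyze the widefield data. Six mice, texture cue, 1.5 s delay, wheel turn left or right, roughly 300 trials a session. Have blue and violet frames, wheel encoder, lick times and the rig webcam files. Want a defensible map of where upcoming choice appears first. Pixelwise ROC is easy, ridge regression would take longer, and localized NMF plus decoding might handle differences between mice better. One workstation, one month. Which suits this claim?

I'll use ridge regression with movement regressors, because my claim depends on separating upcoming choice from movements already underway. Pixelwise ROC would light up for a fidget, so it's only my first look. Localized NMF helps compare mice but doesn't remove that confound.

In week one I'll motion correct, regress violet from blue, register to the Allen atlas and reduce each session to about 200 SVD components. Week two goes to fitting time-varying kernels for texture, choice and previous outcome, plus wheel, licks and about 50 video motion components, with tenfold cross-validation by trial. I'll exclude trials with wheel movement during the delay. Movements below that cutoff can still differ by side, so I'll also try decoding choice from cue and delay motion in each mouse's remaining trials. If that beats shuffled labels, I'll flag early signals as possibly movement-related and check whether they appear in any mice whose motion is uninformative.

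That leaves two weeks to map the held-out variance lost when choice is shuffled within texture. Onset will be the first sustained crossing of a shuffle threshold corrected across regions and time, with mice as the replicates. Stronger signals cross sooner, so I'll also compare time to half peak. If atlas regions align poorly between mice, I'll run the same model on localized NMF components.

Before Friday I need to check webcam synchronization and count errors, since only errors or ambiguous textures separate choice from stimulus. If they're scarce even after pooling sessions within each mouse, I can only claim a map of cue or choice selectivity.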